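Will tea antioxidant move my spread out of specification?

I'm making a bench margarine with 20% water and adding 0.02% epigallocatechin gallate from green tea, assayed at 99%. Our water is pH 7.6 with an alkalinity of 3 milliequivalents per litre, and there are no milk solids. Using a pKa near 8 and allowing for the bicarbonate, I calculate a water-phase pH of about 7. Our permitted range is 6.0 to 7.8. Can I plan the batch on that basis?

Best answer: Yes, that calculation suits your material.

Working from the named compound goes wrong when it makes up only a small part of a formulated product. A tea powder with 20% catechins, for instance, may carry acid in the remainder, possibly as a stabiliser, and can land two or more pH units below the prediction. Your assay is 99%, so the compound you calculated from is practically everything you are adding.

Your dose is 0.2 g/kg divided by a water fraction of 0.20, giving about 1 g/L, or 2.2 mmol/L. An acid with a pKa near 8 at that concentration converts only a small share of your bicarbonate to carbonic acid, leaving the pH around 7. The unassigned 1% amounts to just 10 mg/L. Even if it were all citric acid, it would supply less than 0.2 milliequivalents per litre against your 3.

Go ahead with the batch and take your routine pH reading. Make the solution just before use, because this catechin oxidises fairly readily in neutral water.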